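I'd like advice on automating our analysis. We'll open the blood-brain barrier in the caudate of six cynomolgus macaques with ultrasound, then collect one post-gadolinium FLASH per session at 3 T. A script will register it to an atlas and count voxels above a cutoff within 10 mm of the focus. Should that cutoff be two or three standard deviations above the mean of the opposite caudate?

Either rule asks intensity to tell you which compartment a tracer is in. When the wanted and unwanted compartments are both bright, no cutoff separates them. If the unwanted one is brighter, a stricter rule actually increases its share of what survives.

Your search region will contain vessels that still carry gadolinium, and on FLASH they can outshine patchy leakage. At two standard deviations you risk an inflated volume. At three you may discard real opening and keep the vessels. Substituting MPRAGE would bring in strong tissue contrast, which can obscure enhancing gray matter.

Make the separation during acquisition, with T1-weighted 3D variable-flip-angle turbo spin echo, called T1-SPACE on Siemens scanners. Blood that moves during the echo train loses signal, whereas gadolinium in stationary tissue stays bright. Set TR to 700 ms, TE to about 6.4 ms and voxels to 0.5 mm isotropic, and hold the injection and scan timing constant.

Groups differ on how much this helps, so keep FLASH in the early sessions and alternate the order. For each sequence, subtract the mirrored mean from the target mean and divide by the noise standard deviation. Confirm that large vessels are dark, and review the script's selections in three planes for slow veins and choroid plexus. Then choose a cutoff that leaves the unsonicated side essentially empty, and lock it for the study.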